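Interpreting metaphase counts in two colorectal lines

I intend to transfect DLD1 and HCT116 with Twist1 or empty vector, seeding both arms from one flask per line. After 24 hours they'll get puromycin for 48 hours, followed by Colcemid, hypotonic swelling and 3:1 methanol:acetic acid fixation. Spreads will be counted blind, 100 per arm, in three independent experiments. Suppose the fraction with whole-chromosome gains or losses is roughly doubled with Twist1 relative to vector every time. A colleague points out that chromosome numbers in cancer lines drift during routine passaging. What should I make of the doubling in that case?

The colleague is right that cultured cancer lines accumulate karyotypic variants, so the relevant question is whether drift could differ systematically between these arms. Both come from one flask and therefore start with the same mixture of karyotypes. Any earlier drift is shared. It could alter the baseline between experiments, but each comparison has its own matched vector control.

To create the doubling, drift after the split would have to add as many abnormal cells as the entire baseline fraction within about three days, and favour the Twist1 arm every time. That interval allows only a few divisions, and DLD1 and HCT116 are near-diploid, mismatch-repair-deficient lines with comparatively stable chromosome numbers. Drift of that size and direction is very unlikely.

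Chromosomes can also be lost when spreads are prepared, inflating the apparent aneuploid fraction. With identical processing and blind scoring, this should add similar background to both arms, tending to reduce the fold difference. Likewise, both arms undergo transfection and puromycin selection, so those stresses are controlled. Tabulating gains and losses separately is useful, since gains are less readily produced by spreading.

The doubling should be taken as evidence that Twist1 expression increases the fraction of metaphases with numerical chromosome abnormalities in these lines under these conditions. Passage drift does not explain it, and no redesign is needed. Both arms should be scored against the same modal number for each line, with absolute percentages reported alongside the ratio. The counts do not by themselves establish the mechanism or a sustained rise in missegregation rate, which would require following divisions directly.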